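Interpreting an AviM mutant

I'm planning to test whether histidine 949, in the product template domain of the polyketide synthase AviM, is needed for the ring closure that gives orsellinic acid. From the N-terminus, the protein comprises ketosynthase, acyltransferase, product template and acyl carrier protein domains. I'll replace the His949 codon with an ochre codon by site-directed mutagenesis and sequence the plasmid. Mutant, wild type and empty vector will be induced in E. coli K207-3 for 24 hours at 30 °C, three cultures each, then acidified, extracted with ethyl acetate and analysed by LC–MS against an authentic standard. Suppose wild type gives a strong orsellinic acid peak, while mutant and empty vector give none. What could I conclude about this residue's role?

Consider what protein this plasmid will make. Ochre is the stop codon TAA, so translation will end after residue 948. You will lose the rest of the product template domain and the entire downstream acyl carrier protein domain. Without that carrier and its phosphopantetheine arm, AviM cannot tether and extend the chain, so no precursor will reach ring closure.

Could readthrough save the experiment? It would have to supply substantial full-length enzyme, but K207-3 is not an ochre suppressor strain, and natural TAA readthrough is very low. Sequencing will simply confirm the truncation.

You could therefore conclude nothing specific about His949. The missing peak is expected whether or not the histidine matters, and shows only that truncated AviM cannot make orsellinic acid. Make missense substitutions instead, such as H949A and H949F, and confirm soluble, full-length protein at levels comparable to wild type. Then look for shunt products by LC–MS, or test chain extension with purified enzyme. Loss of orsellinic acid with chain building retained would support a role in ring closure. Bear in mind that the tetraketide can cyclise spontaneously, so some residual product would not exclude that role.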